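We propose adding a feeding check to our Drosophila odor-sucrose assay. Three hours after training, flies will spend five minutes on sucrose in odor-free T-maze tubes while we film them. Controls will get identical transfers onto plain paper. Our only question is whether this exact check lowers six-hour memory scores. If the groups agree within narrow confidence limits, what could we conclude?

Transfer stress is the obvious objection, but both groups bear it equally. More interesting is that the animals meet their reward again, an event whose effect on memory can depend on the surroundings. For unknown reasons, sucrose weakens this memory in housing-type agar vials without added odor, even after training in vials, yet spares it in the maze or alongside a novel odor.

That dependence misleads when a null result from one setting is extended to others, as in a claim that the memory resists sugar re-exposure. You make no such extension. You are asking about one procedure, and testing it exactly where it will be used. These flies might well lose performance in vials, but that cannot change your answer.

You could conclude that the check does not appreciably lower six-hour scores. Run the comparison in the maze tubes as proposed.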